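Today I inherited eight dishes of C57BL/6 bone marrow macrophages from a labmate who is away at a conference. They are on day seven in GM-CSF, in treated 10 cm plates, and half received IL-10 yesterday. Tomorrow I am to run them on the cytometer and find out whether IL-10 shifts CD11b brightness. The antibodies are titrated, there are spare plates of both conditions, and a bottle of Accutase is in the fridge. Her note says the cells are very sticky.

Sticky cells will tempt me to use the incubator, but longer, warmer digestion can take away part of the CD11b signal, probably by proteolysis. I cannot assume IL-10 and control cells would suffer equally. The bottle therefore comes up to room temperature only, and I need scrapers ready.

After a rinse in calcium- and magnesium-free PBS, each plate gets 4 mL for ten minutes on the bench. I will then draw off the free cells into cold medium with 10% serum. Plenty will remain, and I will gently scrape those straight into cold PBS, rinse, and pool. Then I will spin at 300 × g for ten minutes, wash, and add antibodies and viability dye.

Support for this timing is limited, so the spare plates get EDTA on ice for 15 minutes and scraping. If live-gated intensity with Accutase divided by that with EDTA is under one by more than replicates vary, I will shorten the digestion or switch to EDTA. I will also compare survival, F4/80 and subset proportions.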